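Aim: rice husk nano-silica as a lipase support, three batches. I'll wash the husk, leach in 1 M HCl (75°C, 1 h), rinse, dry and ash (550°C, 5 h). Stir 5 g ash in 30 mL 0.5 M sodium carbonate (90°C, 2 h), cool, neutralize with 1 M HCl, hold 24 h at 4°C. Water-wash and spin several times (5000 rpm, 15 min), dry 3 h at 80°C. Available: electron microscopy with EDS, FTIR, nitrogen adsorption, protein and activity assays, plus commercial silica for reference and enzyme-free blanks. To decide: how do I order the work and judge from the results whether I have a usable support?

This route should give white, amorphous, porous silica, comprising fine ash particles plus reprecipitated material, so the natural order is to characterize it and then load lipase.

Could sodium, husk minerals or carbon spoil it? Enough would have to remain to block pores or disturb the enzyme. Acid leaching removes most metals, and five hours at 550°C burns off the organics. Neutralization yields roughly 1.8 g of NaCl, but four washes at roughly tenfold dilution each leave under a milligram in solution. Trapped traces should not matter to a buffered lipase, so the straightforward plan holds.

1. Record each batch's yield, then confirm Si and O by EDS and silica bands near 1,090, 800 and 465 cm⁻¹ by FTIR.
2. Measure particle size and porosity, looking for primary particles below 100 nm, roughly 100 m²/g or more, and pores wider than the roughly 5 nm enzyme.
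3. Determine loading from protein left in the supernatant and washes.
4. Measure blank-corrected activity, leaching and reuse.

The support is usable if all three batches approach commercial silica in activity per gram and retention over repeated cycles.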